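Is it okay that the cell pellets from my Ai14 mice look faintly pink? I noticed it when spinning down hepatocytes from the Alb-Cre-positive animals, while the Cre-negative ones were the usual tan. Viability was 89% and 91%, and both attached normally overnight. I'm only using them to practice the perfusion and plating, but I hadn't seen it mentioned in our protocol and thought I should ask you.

Yes, that's normal. Ai14 makes a lot of tdTomato once Cre removes the stop cassette, and Alb-Cre recombines in nearly all hepatocytes by adulthood, so the pellet can look pink in ordinary room light. Your tan Cre-negative pellets fit that, and with viability around 90% and normal attachment in both groups, your perfusions are going well.

If you'd like to see it, put both plates under a fluorescence microscope with an RFP or Texas Red filter at the same exposure. The Cre-positive cells should be bright red, with only dim autofluorescence in the negatives. Carry on as you are, and add a line to the protocol so the next person knows to expect it.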